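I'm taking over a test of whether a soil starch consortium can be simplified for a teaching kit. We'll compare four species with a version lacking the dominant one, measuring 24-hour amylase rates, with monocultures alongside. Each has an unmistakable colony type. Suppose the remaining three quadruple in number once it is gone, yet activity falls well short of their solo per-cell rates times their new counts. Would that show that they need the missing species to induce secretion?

Misidentified colonies would be most people's first worry, but these four can't be confused. What bothers me is the assumption that more producers must mean correspondingly more product. In any system whose output tops out, newcomers filling a vacancy raise the census without raising the yield.

These bacteria can top out for amylase, plausibly because starch breakdown products repress its expression. If the remaining three were already near their limits, quadrupling them would add little. Removing the dominant species would simply subtract its enzyme. And wherever their new counts exceed their solo counts, per-cell scaling would promise too much. I could end up hunting for an inducer that doesn't exist. For a species still below its solo count the error runs the other way, so I need to look at each separately.

The shortfall alone won't establish induction. I need each species' activity as a function of its own final density, including the dominant one's. I'll grow them singly across a range covering their counts alone and in both consortia, always with the same starting starch and 24-hour harvest, and compare saturating with proportional fits. Once I've confirmed that supernatant rates add, I'll total the curves at each consortium's counts. Induction becomes worth pursuing if the full consortium exceeds its total, beyond calibration and counting error, while the trio matches its own. For both versions, I'll also show the plain sum of the members' monoculture rates as a benchmark.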